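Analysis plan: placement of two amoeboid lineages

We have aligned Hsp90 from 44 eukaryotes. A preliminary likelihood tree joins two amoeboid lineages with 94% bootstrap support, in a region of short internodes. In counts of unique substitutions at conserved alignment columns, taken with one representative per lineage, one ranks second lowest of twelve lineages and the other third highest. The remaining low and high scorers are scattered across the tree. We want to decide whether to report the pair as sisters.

We will evaluate this node with standard model and sampling checks. Strong support can mislead when a clade collects the least diverged sequences, which are left sharing ancestral residues while their faster relatives are drawn elsewhere. That explanation requires the members to be slow. Our counts, which do not depend on the disputed node, show a slow lineage paired with a fast one, each in preference to lineages of similar divergence. The ranking does not predict the pair, so successive rounds of removal and reranking are unnecessary.

We will test amino acid composition by chi-square, select a substitution model, and run likelihood and Bayesian analyses, confirming that independent chains converge. We will then repeat the inference under an alternative model, without poorly aligned regions, and with different outgroups and lineage representatives. We will also review annotations for any functional peculiarity the two share.

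If the pair persists and has no functional explanation, we will report it as a provisional sister relationship from one protein and seek corroboration in other genes.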